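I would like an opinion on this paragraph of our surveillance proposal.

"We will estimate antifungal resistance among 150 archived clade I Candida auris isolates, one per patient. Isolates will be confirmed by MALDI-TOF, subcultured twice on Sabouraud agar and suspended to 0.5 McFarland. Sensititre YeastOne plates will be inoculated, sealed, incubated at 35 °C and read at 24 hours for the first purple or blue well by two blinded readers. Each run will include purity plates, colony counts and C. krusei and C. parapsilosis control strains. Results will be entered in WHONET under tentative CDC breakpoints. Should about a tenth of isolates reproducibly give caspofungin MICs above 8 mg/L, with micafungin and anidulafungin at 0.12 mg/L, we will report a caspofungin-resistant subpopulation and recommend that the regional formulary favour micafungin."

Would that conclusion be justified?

Let's start with what could produce that pattern. Misidentification, mixed cultures and heavy inocula are covered by MALDI-TOF, purity plates and colony counts. One isolate per patient prevents double counting, and the control strains should catch a bad plate lot. The CDC breakpoints are tentative, but a value above 8 mg/L is far beyond the caspofungin threshold of 2, so borderline classification is not our problem.

Now we consider the mechanism. All three drugs inhibit the same glucan synthase, and resistance in C. auris usually comes from FKS1 hotspot mutations. These can affect the drugs unequally, but a change pushing caspofungin off the scale would normally raise the other two as well. Finding both at 0.12 mg/L suggests that the target remains susceptible.

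There is a likelier explanation. C. auris readily shows paradoxical growth in caspofungin, where cell wall stress responses, including extra chitin synthesis, let susceptible cells persist at high concentrations. YeastOne reports metabolism, so those survivors can keep wells pink. Reading the first purple or blue well protects us when there is a clear inhibited window before regrowth. If residual growth keeps that window pink too, we record an MIC above 8. Both readers would agree, and repeats would reproduce it, because the behaviour belongs to the organism. Control strains from other species would not expose it.

That matters for the recommendation, since this kind of growth in a plate does not establish that caspofungin will fail in patients. We could report roughly ten percent resistance where little exists.

I am fairly confident that the conclusion would be unjustified, with a substantial risk of false resistance. I would make two changes. We should sequence FKS1 in the discordant isolates, and we should base echinocandin resistance calls on micafungin, anidulafungin and that genotype. Isolates without a resistance mutation would then be reported as having elevated caspofungin readings consistent with paradoxical growth, with no formulary recommendation drawn from those readings.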